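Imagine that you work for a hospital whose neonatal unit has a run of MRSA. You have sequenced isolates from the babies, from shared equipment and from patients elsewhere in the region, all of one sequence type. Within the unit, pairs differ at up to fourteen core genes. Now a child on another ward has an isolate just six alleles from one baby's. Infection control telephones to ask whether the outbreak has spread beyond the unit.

Most of you want to say yes. But a successful lineage can enter a hospital several times. Meanwhile, the unit's isolates each collect their own mutations, so two real members may be further apart than a member and a stranger. No cutoff cleanly separates overlapping distances. UPGMA can fail too, because it assumes equal rates and may join the stranger before a fast-changing member. The question to ask is whether the child's isolate lies inside the outbreak clade.

Start with sampling. You want many isolates from the unit, so that you can tell shared variants from private ones, plus similar isolates known to be unrelated, and an outgroup.

Next, call alleles both from assemblies and directly from reads, combine the calls, and ignore missing loci pair by pair. Assembly-based calls alone may do. Be wary of read-based core calls alone, because the boundary may rest on a handful of loci.

Now comes the central step. Build a neighbor-joining tree, which permits unequal rates, and root it on your outgroup. Provisionally include whatever falls within the clade of equipment isolates and linked babies, and report the distances beside it. Don't decide from a minimum spanning tree.

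Then confirm, however persuasive six alleles seems, with whole-genome MLST or SNPs. For SNPs, map to a close, ideally closed reference, filter clusters of three or more variants within 1,000 bases, and build a bootstrapped maximum likelihood tree. Count again with the outgroup removed.

Finally, test your answer, because this advice rests on slim evidence from Listeria. Do your known unrelated isolates fall outside? Which variants separate each excluded isolate from every member? Where methods disagree, look at the reads, since indels, intergenic changes and tandem repeats get counted differently. Put all that beside the transfer and staffing records, and then return the call.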